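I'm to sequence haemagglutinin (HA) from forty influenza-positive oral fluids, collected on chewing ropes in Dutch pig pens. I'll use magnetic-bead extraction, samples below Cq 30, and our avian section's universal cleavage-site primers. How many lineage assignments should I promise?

I'd be trusting one identifying feature to survive a change of host. Where it doesn't, things that are present get scored as missing. The symbiont Richelia is counted by its orange fluorescence, but in some diatoms it glows red, for unknown reasons, and occupied cells look empty.

My equivalent of orange is a pair of primer sites, so I could lose good samples and wrongly blame saliva. On European pig swabs, avian-validated universal HA primers can type as few as one in seven, missing even strong positives, probably through mismatch. That suggests about six, but the evidence is slight and oral fluids may differ.

I'll promise nothing before a pilot covering every local lineage. Instead of adding degeneracy, I'll pool one 180–230-base pair per lineage, at 0.2 µM per primer. That brings swabs to roughly 75% cumulatively, and should rescue my universal-primer failures if fit is the problem.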